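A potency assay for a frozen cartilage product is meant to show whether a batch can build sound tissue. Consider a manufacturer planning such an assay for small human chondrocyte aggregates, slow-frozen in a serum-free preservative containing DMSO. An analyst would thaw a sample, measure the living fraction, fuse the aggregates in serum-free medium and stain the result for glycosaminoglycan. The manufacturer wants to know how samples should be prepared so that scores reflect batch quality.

Bring every sample down through decreasing concentrations of serum before fusion. Thaw at 37 °C, with all solutions equally warm. Wash each 1 mL of vial contents in 10 mL of DMSO-free medium containing 90% fetal bovine serum. Allow five minutes in 50% serum and five in 10%, then wash into serum-free chondrogenic medium.

The shorter route, from vial to assay medium, kills cells at the aggregate surface and depresses metabolism. The aggregates still join, but their junctions stay poor in glycosaminoglycan and the whole construct stains more weakly. Serum-free preservative does not prevent this injury. Since most cells survive, a good batch could pass on viability and then fail on matrix through the analyst's own handling.

Graded washing gives close to complete viability and stronger staining, although early metabolism often stays below fresh levels. Locate any dead cells by confocal live/dead imaging, including an ethanol-killed control. Fix the washes in the assay procedure, and score batches by Alcian blue against never-frozen references after fourteen days of fusion at 2% oxygen.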